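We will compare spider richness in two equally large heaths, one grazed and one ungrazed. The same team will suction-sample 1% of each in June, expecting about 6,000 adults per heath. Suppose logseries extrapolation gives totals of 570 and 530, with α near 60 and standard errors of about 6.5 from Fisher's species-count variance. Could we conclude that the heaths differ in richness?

Unequal collecting effort would be most reviewers' first objection, but your team, season and coverage are matched.

I would look instead at where the standard errors come from. They describe counts, whereas you are comparing long projections. A projection inherits error from its fitted parameter and from everything unobserved, and leaving those out makes chance gaps look real.

Your gap of 40 would seem to exceed four standard errors of the difference. But Fisher's variance flattens out at α ln 2 regardless of how little ground you covered. From 1%, the true standard error is three to five times greater, even with a perfect logseries.

Recalculate for each heath from its observed species count s, individual count n, sampled area a and total area A. Let N = nA/a, x = n/(n + α) and X = N/(N + α), and let U be the estimated total minus s. The variance is approximately

U + (U/α − X + x)² × α/(s/α − x).

Your figures give standard errors near 25. Adding the two variances puts a 95% margin of about ±70 on the difference. Report 40 ± 70, conditional on the model, and say that the survey leaves the difference unresolved.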